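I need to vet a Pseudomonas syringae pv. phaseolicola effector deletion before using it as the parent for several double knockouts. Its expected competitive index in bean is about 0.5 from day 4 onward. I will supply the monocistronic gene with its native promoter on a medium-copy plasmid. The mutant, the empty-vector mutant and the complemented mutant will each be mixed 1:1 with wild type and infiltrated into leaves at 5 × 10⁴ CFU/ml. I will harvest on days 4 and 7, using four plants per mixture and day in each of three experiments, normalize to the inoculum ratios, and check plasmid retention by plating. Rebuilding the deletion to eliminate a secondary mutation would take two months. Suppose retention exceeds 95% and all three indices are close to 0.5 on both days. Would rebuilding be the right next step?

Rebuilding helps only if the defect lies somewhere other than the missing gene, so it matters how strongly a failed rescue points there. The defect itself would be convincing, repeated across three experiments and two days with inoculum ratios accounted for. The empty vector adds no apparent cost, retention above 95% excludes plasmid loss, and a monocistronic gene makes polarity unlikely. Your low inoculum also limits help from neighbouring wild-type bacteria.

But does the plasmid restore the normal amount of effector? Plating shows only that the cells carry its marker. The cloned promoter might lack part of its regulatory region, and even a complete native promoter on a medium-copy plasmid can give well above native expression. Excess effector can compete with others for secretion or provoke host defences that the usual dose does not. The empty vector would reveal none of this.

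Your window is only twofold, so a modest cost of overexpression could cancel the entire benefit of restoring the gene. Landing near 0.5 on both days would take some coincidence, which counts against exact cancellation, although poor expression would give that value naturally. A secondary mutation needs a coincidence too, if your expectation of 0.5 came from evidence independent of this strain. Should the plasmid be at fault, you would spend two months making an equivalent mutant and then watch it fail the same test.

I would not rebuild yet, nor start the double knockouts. Nor would I give up on the present plasmid, because complementation in bean has an experimentally observed quirk that none of this reasoning would predict. Even with the native promoter, rescue can lag well behind the defect, showing little or nothing through day 7 and looking complete by about day 14. Nobody has established why, and the pattern rests on only a little evidence. It does mean that your schedule could end before a working plasmid shows its effect.

The next step is to repeat the competitions into the late, symptomatic plateau, with harvests on days 4, 7 and 14 and the last fixed in advance as decisive. Carry the plain and empty-vector mutants through every harvest to establish that the defect persists. Since dosage remains a concern, also compete wild type carrying your plasmid against plain wild type, which will show whether extra copies are harmful.

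A late complemented index that clearly exceeds the mutants' and has a narrow interval around 1 would support your parent strain, while an intermediate value would indicate partial rescue. Until you have that harvest, you cannot say that complementation has failed.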